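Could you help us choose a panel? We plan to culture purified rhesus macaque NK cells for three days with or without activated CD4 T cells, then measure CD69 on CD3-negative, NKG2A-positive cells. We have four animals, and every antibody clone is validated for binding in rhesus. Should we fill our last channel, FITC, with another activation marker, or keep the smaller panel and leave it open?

Most people would ask about antibody cross-reactivity, but your validated clones take care of that. My concern is that one marker decides cell identity under conditions unlike those in which the rule was made. A change of state or surroundings can put a marker on cells that normally lack it. In chick retina, a neurofilament protein traditionally used to identify ganglion cells appears briefly in precursors of all the other neurons, so early counts come out too high.

Your rule calls anything with CD3 a T cell. NK cells that broke it would be discarded from the mixed wells, and since those are probably the ones stimulated by contact, you could underestimate activation.

In human co-cultures, about 6–40% of NK cells can turn CD3-positive, picking it up from activated T cells, and dim CD4 staining also appears. I can only suspect this in macaques, so take the smaller panel and use the open channel for a tracking dye. Confirm purity and label the NK cells before mixing, starting at 5 µM CFSE for 10–15 minutes at room temperature, then quench and wash. Gate live, dye-positive singlets in every well. Check whether CD3 appears on them in co-culture, and keep them in the count if it does.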